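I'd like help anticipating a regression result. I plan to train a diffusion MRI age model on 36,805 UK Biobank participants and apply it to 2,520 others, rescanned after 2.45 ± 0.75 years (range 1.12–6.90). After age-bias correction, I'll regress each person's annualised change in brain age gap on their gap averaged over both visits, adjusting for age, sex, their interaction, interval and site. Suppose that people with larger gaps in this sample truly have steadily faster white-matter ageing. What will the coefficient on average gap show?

The coefficient should be positive, meaning that people with larger average gaps gain more brain age per year. It will probably be numerically small. As a rough illustration, if gaps accumulated steadily over 30 years, each extra year of gap would correspond to about 0.03 additional years of brain ageing annually.

Unequal rescan intervals could matter if you used raw change, but you divide by each person's interval and also adjust for it. With steady ageing, someone has the same expected annual rate whether rescanned after one year or six. Short intervals give noisier rates, which widens the confidence interval without changing the expected sign.

Averaging the two visits also avoids the negative regression-to-the-mean bias you would get from using baseline gap, because errors of similar variance at both visits leave their average and difference uncorrelated. Remaining measurement noise will shrink the slope somewhat. With 2,520 people, you have about 80% power for a partial correlation of roughly 0.06, so even a modest true relationship should appear as a positive association.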